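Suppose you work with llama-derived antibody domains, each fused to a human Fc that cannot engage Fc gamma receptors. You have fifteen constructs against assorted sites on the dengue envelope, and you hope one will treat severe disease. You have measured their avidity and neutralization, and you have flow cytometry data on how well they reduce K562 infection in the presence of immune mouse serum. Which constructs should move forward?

Most people would keep the potent binders that work in the mouse serum, and in doing so they would select against the wrong opponent. Your construct probably has to outcompete the antibodies that promote infection. Patients make a different mixture of those than mice do, so today's loser could be useful against human serum. Nor will potency settle the matter, since it predicts protection mainly among antibodies sharing an epitope class.

Change the opponent, then. Take sera from several people recovered from one infection with another serotype, and find where each enhances K562 infection most. At that dilution, give serum and virus 30–45 minutes together, allow a similar interval with your construct, and add cells. Two days later, divide the infected percentage by that in serum-only wells.

You are hoping for less than about one half at 1,000 ng/mL. That benchmark rests on few conventional antibodies, and your constructs differ in size, so calibrate it against survival in mice receiving the same donors' sera. Let those animals' outcomes determine what you abandon.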